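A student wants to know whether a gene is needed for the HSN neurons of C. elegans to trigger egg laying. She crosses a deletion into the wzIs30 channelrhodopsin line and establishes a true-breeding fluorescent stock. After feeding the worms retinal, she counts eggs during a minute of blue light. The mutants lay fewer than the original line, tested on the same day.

**1. How do counts like these arise?**

Each count reflects both how well the HSNs developed and how well they signal. True-breeding stocks carry two copies of wzIs30, which disrupts HSN development in some animals. A low count can therefore come from a malformed neuron.

**2. Her control has the same transgene. Why is that insufficient?**

The damage cancels only if both backgrounds are equally susceptible. A mutation that makes HSNs more vulnerable to the transgene could pass for a signaling defect. The evidence for damage is qualitative, so she has no known rate to subtract.

**3. What should she do next?**

She should assay heterozygotes, which have normal-looking HSNs and still respond readily to light. She mates mutant males homozygous for wzIs30 to otherwise identical hermaphrodites lacking it, and makes the equivalent wild-type cross. YFP-positive L4 daughters must be cross progeny with one copy. She repeats the crosses for each experiment and inspects HSN cell bodies, processes and vulval synapses in both genotypes. If mutant HSNs remain abnormal, she cannot blame signaling alone.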